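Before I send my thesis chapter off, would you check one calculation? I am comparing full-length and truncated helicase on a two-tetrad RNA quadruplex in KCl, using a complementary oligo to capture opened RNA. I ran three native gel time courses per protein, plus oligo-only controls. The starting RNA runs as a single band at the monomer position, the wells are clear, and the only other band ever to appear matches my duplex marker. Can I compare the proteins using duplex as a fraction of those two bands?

A captured duplex looks the same whether its RNA came from an intramolecular or an intermolecular quadruplex. That matters when both forms are present, because product can then accumulate without any monomer opening. Your RNA starts as monomer alone and gives rise only to duplex, so the source is unambiguous and your calculation is appropriate.

Subtract local background from the duplex (D) and monomer (M) intensities, and compute D/(D + M) in each lane. Plot the values over time for both proteins and the oligo-only control. Keep that control visible in the figure, since a two-tetrad fold may open appreciably without help.

Fit each time course to a rising exponential if the residuals support it. Then compare apparent rates and plateaus at matched protein concentrations, giving the variation among your three repeats. In the chapter, describe the measurement as unfolding followed by capture, because RNA that refolds before meeting the oligo is not counted. Your two-band analysis can stand as it is.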